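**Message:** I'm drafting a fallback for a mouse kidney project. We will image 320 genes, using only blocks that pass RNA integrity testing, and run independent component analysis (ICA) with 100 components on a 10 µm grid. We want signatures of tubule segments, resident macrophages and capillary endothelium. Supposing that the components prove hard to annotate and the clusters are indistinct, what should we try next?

**Reply:** Degraded RNA would be the customary suspect, but your screening of the blocks makes it unlikely.

I would look at the way a limited number of detections is being spread over a great many compartments before you search for coordinated changes. Coordination is hard to see when a compartment seldom holds more than one or two members of a group. This probably accounts for the tendency of such analyses to report the members one at a time.

Your compartments are grid squares, each sampling part of a cell through a modest panel. Macrophage markers could land in separate components, and you might decide that the cells are too rare to detect, or shrink the grid further in search of purity. In mouse brain with a few hundred genes, cell-sized bins can produce single-gene components, yet 40 µm bins still reveal scattered cell types as multigene signatures. For kidney this is a suspicion, since cell density and detection efficiency probably shift the limit.

Make regridding your first fallback, as it needs no new tissue. Try 10, 20, 30, 40, 60 and 90 µm, omitting bins with under five transcripts. Standardize the loadings within each component and count genes at |z| ≥ 3. If width is the trouble, components with only one such gene should be common on the finest grid and fall away on coarser ones. Adopt a width safely past that fall which still resolves the kidney structures you need, and confirm that macrophages and endothelium each have several coherent markers.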